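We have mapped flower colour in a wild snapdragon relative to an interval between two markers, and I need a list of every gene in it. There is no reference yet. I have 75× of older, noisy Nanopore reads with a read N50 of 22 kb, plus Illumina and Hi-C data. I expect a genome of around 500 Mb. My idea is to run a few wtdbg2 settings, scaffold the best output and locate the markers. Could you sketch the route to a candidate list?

With noisy reads, wtdbg2 can break contigs in different places and recover different genes when you switch between ordinary and homopolymer-compressed k-mers. The likely reason is that they pick up different read overlaps. Your best run overall could have a hole in the colour interval that a poorer run covers, so find out what each holds before choosing.

First, make one assembly with `-x ont -p 0 -k 17` and another with `-x ont -p 19 -k 0`. Try `-L 15000`, lowering it if too few reads survive. Make a Flye assembly too, as it could beat everything else.

Second, and most importantly, run BUSCO the same way on both wtdbg2 drafts and compare the names of the complete genes. Divide the number unique to the poorer draft by the number searched to estimate the largest likely gain. Align the drafts and look for bridged breaks, especially between your markers.

Third, unless the poorer draft adds neither genes nor joins, run quickmerge. Use the more complete draft as query, set `-ml 10000`, and put `-l` near the other draft's N50. Not every extra gene will carry over.

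Fourth, assess the merge against its inputs and Flye after equal polishing, since base errors hide genes. Accept it only if it is more complete and more contiguous, with a believable size and little added duplication. Wrong joins also lift N50. Experience with this approach is narrow, so trust your own comparison.

Fifth, polish your chosen assembly with three rounds of Racon and three of Pilon, then purge haplotigs at cutoffs read from your coverage histogram.

Sixth, use Illumina k-mers to spot missing or doubled sequence, scaffold with Hi-C, and fix misjoins on the contact map.

Finally, place your markers and annotate between them. Report any remaining gaps with the list, because they could conceal candidates.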